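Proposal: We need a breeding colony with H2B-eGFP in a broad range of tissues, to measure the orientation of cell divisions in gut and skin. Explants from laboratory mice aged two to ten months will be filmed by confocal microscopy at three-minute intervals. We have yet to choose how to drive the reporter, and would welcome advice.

Review: Keeping animals into adulthood while they produce a tagged structural protein raises the question of dose, since a chronic surplus can do damage that infancy conceals. In pigs, driving this fusion from CAG can be followed by severe neurodegeneration at three to five months, probably through overexpression. For them, a heterozygous IRES knock-in in the ACTB 3′ untranslated region is preferable, at about half the brightness.

That concern applies when the host is susceptible or its tolerance is unknown. These applicants will use mice, in which established CAG-H2B-eGFP lines are viable, fertile and routinely kept as adults. They are relying on experience in their own species, and have no need to build a new allele. I recommend obtaining an established CAG-H2B-eGFP mouse line and maintaining it with ordinary genotyping and husbandry.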